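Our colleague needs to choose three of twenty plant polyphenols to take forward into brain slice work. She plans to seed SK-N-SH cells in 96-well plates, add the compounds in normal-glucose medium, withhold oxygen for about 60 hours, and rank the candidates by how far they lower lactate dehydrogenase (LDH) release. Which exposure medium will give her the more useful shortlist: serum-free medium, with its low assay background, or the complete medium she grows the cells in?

Choose complete medium with 10% serum. Without serum, SK-N-SH cells largely escape hypoxic injury when glucose is present, so she could end up ranking noise. Labs differ on this effect, so she should first compare both media under hypoxia and normoxia, giving each condition its own blank and lysis maximum. Compounds that slow translation should also protect the serum-fed cells, at least partly, so she needs to measure protein synthesis before crediting a hit with anything more specific. Unless serum-free medium gives clear hypoxic injury that is at least as large, run the ranking in serum.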